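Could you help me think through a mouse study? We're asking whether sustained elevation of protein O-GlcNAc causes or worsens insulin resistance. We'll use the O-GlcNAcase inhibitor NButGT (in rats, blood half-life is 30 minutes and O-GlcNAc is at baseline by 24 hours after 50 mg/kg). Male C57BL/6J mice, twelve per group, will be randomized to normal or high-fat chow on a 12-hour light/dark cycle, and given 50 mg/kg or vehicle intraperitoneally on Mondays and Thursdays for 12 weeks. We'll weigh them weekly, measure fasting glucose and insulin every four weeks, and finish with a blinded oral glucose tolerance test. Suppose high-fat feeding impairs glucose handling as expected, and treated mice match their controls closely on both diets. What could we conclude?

The obvious reading is that raised O-GlcNAc neither causes insulin resistance nor worsens that produced by high-fat feeding, especially since the diet effect shows that your measurements can detect impairment.

That depends on O-GlcNAc actually staying high. Your doses are 72 and 96 hours apart, yet in rats the effect is gone within 24 hours, and mice are unlikely to clear the drug more slowly. O-GlcNAc would be raised for at most about two days in seven, with full recovery between doses. Metabolic tests done more than a day after an injection would also take place at baseline, and you have no tissue measurement to show otherwise.

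The obvious reading therefore doesn't hold. You could conclude only that brief, twice-weekly inhibition had no detectable effect on these measures. To test sustained elevation, give the inhibitor continuously in food or water, including during fasts, and confirm by blotting that O-GlcNAc remains raised in muscle, liver and fat at the time of lowest exposure.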